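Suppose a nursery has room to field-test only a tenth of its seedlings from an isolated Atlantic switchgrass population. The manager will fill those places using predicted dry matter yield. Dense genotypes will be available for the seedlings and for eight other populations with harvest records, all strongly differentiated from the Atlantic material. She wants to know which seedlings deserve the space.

**1. How should she produce the planting list?**

She should correct yields for field design, preserving genetic differences among populations, and calculate genomic relationships across harvested plants and seedlings together. She then ranks seedlings by genomic BLUP, fitting no fixed effect except the intercept.

**2. Why not add ancestry terms if random cross-validation shows no penalty?**

Random splits test populations that the model has already seen, so they miss the damage in a new one. There, a fixed population factor typically reduces the within-population correlation between prediction and yield by around 0.05, and sometimes 0.2. Fixed principal components are usually almost neutral, but occasionally remove up to 0.4. Good seedlings would lose their places to poorer ones.

**3. What should she verify before discarding any seedlings?**

Different labs get different results, so she should predict each harvested population from the other seven under all three models. She compares correlations within that population, using paired intervals and examining both average and worst losses. Without a consistent win for ancestry terms, she plants the top tenth from the intercept-only fit.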